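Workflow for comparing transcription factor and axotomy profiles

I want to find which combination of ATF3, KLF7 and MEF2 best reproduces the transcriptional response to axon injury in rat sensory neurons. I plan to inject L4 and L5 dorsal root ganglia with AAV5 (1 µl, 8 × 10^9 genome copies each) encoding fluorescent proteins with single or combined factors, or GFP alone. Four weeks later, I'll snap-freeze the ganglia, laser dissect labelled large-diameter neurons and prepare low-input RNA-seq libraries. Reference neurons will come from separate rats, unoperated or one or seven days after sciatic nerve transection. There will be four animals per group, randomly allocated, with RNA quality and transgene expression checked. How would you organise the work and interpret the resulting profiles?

The comparison depends on measuring each response against its own baseline. Needling a ganglion can injure some neurons and induce genes such as Atf3, which might seem to mimic or mask the factors' effects. To do so, that response would have to remain strong and widespread at harvest. A 1 µl injection generally causes limited damage that largely subsides within four weeks, and the GFP-only animals share the surgery, virus and delay. Any small remainder is therefore accounted for, and will be visible when you compare GFP-only with unoperated neurons.

Balance the groups across surgery days, dissection sessions and library batches. Collect similar numbers of large neurons from every animal, including the references, and confirm that those from combination groups carry all the intended labels. Pool L4 and L5 within each rat, giving four biological replicates per group.

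Using DESeq2 or edgeR, calculate fold changes for each factor group against GFP alone, and for each axotomy time against unoperated animals. Exclude the delivered factors themselves from similarity scores. Then compare the responses by correlation, regression slope, the fraction of injury genes changed in the correct direction, and the number of unrelated changes. Score days one and seven separately, since they represent early and established responses.

The best combination is the one that reproduces the most of the axotomy response, in direction and size, with the fewest unrelated changes. Your design can identify it as planned, with close rankings treated as ties.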